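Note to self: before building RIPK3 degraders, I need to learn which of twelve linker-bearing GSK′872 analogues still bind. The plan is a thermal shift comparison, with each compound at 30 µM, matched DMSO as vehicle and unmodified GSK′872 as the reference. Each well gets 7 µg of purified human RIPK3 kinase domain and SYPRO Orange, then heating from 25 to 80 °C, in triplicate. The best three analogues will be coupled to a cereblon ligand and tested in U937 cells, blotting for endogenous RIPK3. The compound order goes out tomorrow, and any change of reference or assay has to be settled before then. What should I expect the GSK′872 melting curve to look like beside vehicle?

Seven micrograms of a kinase domain of roughly 35 kDa is about 200 picomoles, or 8 to 10 µM in a typical 20 to 25 µL well. Compound at 30 µM is therefore in about threefold excess. GSK′872 is a tight binder at the ATP site, so that should fill nearly all the folded protein, and preferential binding to the folded state should raise its melting temperature.

DMSO is matched, which leaves the compound's own behavior as the other possible source of a changed curve. Its aminoquinoline core could absorb or emit light, but I would expect that mainly at shorter wavelengths than those used for SYPRO Orange. Modest quenching would also change the height of the transition much more than its position. Aggregates that take up dye are a more credible nuisance, though chiefly for analogues carrying greasy linkers.

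The ability of GSK′872 to promote RIPK3-dependent apoptosis does not suggest destabilization here. That involves partner proteins and an interaction region missing from the isolated kinase domain. Species is no obstacle either, since the compound inhibits human RIPK3, and both the purified protein and U937 cells are human.

Ranking needs a little restraint, because shift size depends on binding energetics and solubility as well as affinity. A degree between two analogues will mean little, but retaining most of the reference shift versus losing it should answer whether a linker is tolerated. Degradation remains a separate question for the cells.

I expect vehicle to give a sigmoidal rise in fluorescence followed by the usual decline, and GSK′872 to give a similar curve displaced clearly to the right, perhaps by 5 to 10 °C. I am fairly confident of the direction and much less sure of the size. Keep the reference and assay, and place the order tomorrow. The one addition is a protein-free well containing dye and each compound, to catch signal that could masquerade as melting.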